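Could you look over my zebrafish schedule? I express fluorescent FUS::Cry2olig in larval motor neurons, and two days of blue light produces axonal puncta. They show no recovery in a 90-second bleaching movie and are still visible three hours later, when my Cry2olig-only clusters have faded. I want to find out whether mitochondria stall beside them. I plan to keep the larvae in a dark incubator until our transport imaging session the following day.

Find out how long the puncta last before booking that session. A 90-second movie cannot reveal loss over hours, and outlasting the control sets no date for their disappearance. In worm neurons, TDP-43::Cry2olig inclusions can be immobile six hours into darkness yet dissolve at roughly twelve. Evidence from other laboratories is mixed, and FUS in fish could last much longer, so test your own line.

Image different larvae at 0, 1, 6, 12, 16 and 24 hours after illumination, since blue excitation can restart clustering. Include Cry2olig-only fish and age-matched fusion fish that were never illuminated. Count puncta over a fixed axon length and calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the illuminated and unilluminated means. Where puncta vanish, check that the neurons are intact and resemble uninduced ones.

Record transport while R is close to one. For now, end illumination just before the session and confirm puncta in each axon you film. Otherwise, smooth mitochondrial traffic might simply mean that the puncta had already gone.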